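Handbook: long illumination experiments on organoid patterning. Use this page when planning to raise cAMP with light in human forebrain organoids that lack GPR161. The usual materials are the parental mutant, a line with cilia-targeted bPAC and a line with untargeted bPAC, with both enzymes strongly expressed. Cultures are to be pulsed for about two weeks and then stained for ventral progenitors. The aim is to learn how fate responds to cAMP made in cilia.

Ventral progenitors decline in these organoids under prolonged bPAC activation, whether the enzyme sits in cilia or in the cytosol.

1. List the cytosolic line as a dorsalising treatment. Subtracting it as background can erase a real ciliary effect.
2. Split each bPAC line into lit and dark cultures, so that each light response has its own baseline.
3. Illuminate the parent alongside at the same dose and duration. Light alone does not shift fate, so it supplies a reference without the enzyme.
4. Count the NKX2.1- or NKX2.2-positive fraction. A lower value in the lit cytosolic line than in the lit parent means that the line is not inert.
5. Describe ciliary rescue as sufficient, since it does not show that the cAMP must originate there.

Why does the untargeted enzyme work? Sustained production may spill cAMP into cilia, or cAMP elsewhere in these progenitors may act even at low doses. Neither explanation is settled, and the steps are the same under both. Reserve the label "negative control" for conditions in which you have demonstrated compartment specificity.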